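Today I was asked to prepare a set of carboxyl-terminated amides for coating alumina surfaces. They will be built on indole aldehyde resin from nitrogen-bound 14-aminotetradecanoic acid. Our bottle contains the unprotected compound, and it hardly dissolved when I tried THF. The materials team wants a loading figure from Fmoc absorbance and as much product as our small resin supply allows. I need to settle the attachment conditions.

Acetic acid/methanol at 3:2 should handle the solubility. I would normally pair that with trimethyl orthoformate, but 3 Å sieves promise roughly triple the loading. That margin is tentative, so I will assay a little resin made each way.

Per 150 mg of resin, I will use 5 g of sieves and 20 equivalents of amino acid, dissolved in the acid first. After 18 hours at 37 °C, the sieves come out. Then 30 equivalents of NaBH3CN go in for 18 hours at room temperature, vented in the hood against hydrogen and HCN, with liquids kept for cyanide disposal.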